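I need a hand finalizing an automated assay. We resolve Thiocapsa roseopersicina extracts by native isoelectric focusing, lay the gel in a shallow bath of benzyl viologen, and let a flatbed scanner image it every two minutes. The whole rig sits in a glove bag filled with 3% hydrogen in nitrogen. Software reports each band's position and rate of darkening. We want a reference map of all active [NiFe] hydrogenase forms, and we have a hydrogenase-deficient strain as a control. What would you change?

The most important change is to replace the bath with a transparent, gas-tight cell holding 100% hydrogen. Multiply 0.8 mM by your partial pressure of 0.03 atmospheres, and you have only about 24 µM dissolved H2. Hydrogen both feeds these enzymes and helps reactivate oxidized ones, and some forms need much more than others. An abundant form may therefore give your scanner nothing to measure.

Focus duplicate gels cold and anoxically, with equal loads and your control strain on each. In the bag, seal one into the cell with anoxic buffer and 1 mM benzyl viologen. Flush the cell with pure hydrogen at a safely vented station, close its valves, and scan through the window until no additional bands develop. Map every band that the control lacks, and excise each for mass spectrometry.

Develop the second gel under bag gas with the same dye and duration. Support for this effect is limited to one enzyme, so this comparison tests it for yours. The map will show which forms can be active, while questions about physiological activity call for lower pressures.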